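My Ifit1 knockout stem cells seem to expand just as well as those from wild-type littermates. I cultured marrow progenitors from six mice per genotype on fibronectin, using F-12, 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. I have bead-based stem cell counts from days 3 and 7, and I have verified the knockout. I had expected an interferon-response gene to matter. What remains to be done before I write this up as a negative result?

You only need the usual statistics. Dependencies tied to basal interferon signaling can disappear in albumin-containing media such as SFEM, where differentiation and inflammatory cytokine release are brisk. The remedy is to retest in polyvinyl alcohol medium, and you used that from the outset. This concern therefore gives you no reason to repeat the cultures.

Calculate the absolute stem cell yield per input stem cell for every well, then average the wells from each mouse. Log-transform those values and compare genotypes, accounting for litter or experimental day where relevant. Treat day 7 as the main endpoint and show day 3 alongside it. Convert the difference back to a knockout-to-control ratio with a 95% confidence interval.

If that interval rules out a deficit you would care about, state that Ifit1 is dispensable for one week of phenotypic stem cell expansion in this medium. If it is wide, say how large a deficit remains possible. Include your knockout validation and full recipe, and leave claims about engraftment until you have transplantation data.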